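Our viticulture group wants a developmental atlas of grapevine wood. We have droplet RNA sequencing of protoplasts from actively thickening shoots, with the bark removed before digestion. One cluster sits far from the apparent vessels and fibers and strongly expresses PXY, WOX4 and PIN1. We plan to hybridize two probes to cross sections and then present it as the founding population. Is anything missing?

Yes, you need endpoint references. Ray parenchyma could explain the markers, the distance and any staining near the cambium, especially since bark removal strips away most initials. Your probes could therefore endorse an endpoint as the founder.

Microdissect and sequence rays, vessels and fibers from equivalent shoots. Assign identities where whole-transcriptome similarity and overlap of enriched genes coincide, and only afterward search the leftover clusters for origins.

Evidence across labs is mixed, and grapevine could be an exception. Add tangential sections to check whether your probes track the rays.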